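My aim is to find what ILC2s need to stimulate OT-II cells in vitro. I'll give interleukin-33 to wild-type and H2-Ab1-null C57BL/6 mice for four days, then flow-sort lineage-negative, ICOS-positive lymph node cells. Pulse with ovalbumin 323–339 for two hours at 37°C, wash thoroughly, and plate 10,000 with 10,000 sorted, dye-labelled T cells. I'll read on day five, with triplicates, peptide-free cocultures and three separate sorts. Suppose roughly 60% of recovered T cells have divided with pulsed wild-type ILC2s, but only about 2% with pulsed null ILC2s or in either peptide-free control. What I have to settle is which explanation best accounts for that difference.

The OT-II receptor recognises ovalbumin 323–339 bound to I-Ab. H2-Ab1 encodes the beta chain of that molecule, and C57BL/6 mice have no functional I-E, so the null cells have no conventional MHC class II on which to display the peptide. The short peptide can load directly at the cell surface without processing.

Wild-type ILC2s give about 60% divided cells with peptide and 2% without it. Their cytokines and costimulatory molecules alone are therefore not enough to drive division. Pulsed null cells also give 2%, which argues against free peptide carrying over and being presented by something in the T cell preparation, since that would happen with either genotype.

Could lifelong deletion have produced abnormal ILC2s that fail for some other reason? The null mice do have few CD4+ T cells, so their ILC2s mature in a somewhat different environment. However, ILC2s develop and respond to interleukin-33 even in mice with no T or B cells, and here both genotypes are sorted on the same markers and plated in equal numbers. More decisively, a developmental defect could change the interpretation only if otherwise normal cells lacking I-Ab would have stimulated OT-II cells. They would not, because the receptor would have no ligand. The peptide dependence of the wild-type response points to the same mechanism without relying on the knockout at all, so this possibility does not alter the reading.

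The 60% describes recovered cells and overstates the fraction of starting cells that responded, because dividing cells multiply. The contrast with background is nevertheless large and clear.

The best explanation is that wild-type ILC2s present the peptide on MHC class II to the OT-II receptor. They need both I-Ab and the cognate peptide to drive proliferation in this assay, and the null cells fail because they cannot display that complex.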